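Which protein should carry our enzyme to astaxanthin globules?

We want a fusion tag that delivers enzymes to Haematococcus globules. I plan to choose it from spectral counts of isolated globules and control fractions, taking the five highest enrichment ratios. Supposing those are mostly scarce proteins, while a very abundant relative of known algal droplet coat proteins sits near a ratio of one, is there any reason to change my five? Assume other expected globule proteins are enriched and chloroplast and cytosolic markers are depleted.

Best answer: Yes, you could be dropping one of your best prospective tags. The major droplet protein of Lobosphaera incisa is abundant but essentially unenriched, and it still carries a fluorescent partner to droplets in tobacco pollen tubes. Meanwhile, scarce proteins can fail to localize despite strong enrichment.

Your other markers show that the fractionation worked, so keep it and don't calibrate a cutoff on the coat-like protein. You would need a fresh isolation if nothing separated.

Take proteins with at least two peptides that appear in every globule replicate, divide their counts by length, and let the top 10% qualify whatever their ratios. I'd be inclined to spend four constructs on abundant proteins that are also enriched or coat-like, and one on abundance alone, accepting that it may fail.

Check fluorescent fusions against a neutral lipid stain. Targeting in another host may not carry over, so confirm your chosen tag in Haematococcus with the enzyme attached. Put the abundant coat-like protein in your first five.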